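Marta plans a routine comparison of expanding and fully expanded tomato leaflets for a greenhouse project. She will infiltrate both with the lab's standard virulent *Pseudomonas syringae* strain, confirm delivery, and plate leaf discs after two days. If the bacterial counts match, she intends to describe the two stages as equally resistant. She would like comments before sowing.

The only strain in this plan is fully virulent, which limits what matching counts could mean. In Arabidopsis Col-0, wild-type DC3000 can attain similar populations in young and mature leaves while its coronatine-deficient mutant favors young ones. Even there, results vary from lab to lab. Nor is the effect universal, since virulent *Xanthomonas* reveals an age difference in cotton. For tomato, it is a possibility to test.

Marta should add an existing attenuated counterpart of her strain, such as a coronatine-deficient mutant if the parent makes coronatine. She should infiltrate the strains separately at equal doses, use both stages on each plant, and keep her delivery check.

For each strain, she should subtract mean log₁₀ CFU/cm² in expanded leaflets from that in expanding ones, attach a confidence interval, and test the age × strain interaction.

Clear, similar gaps would justify returning to one strain. Two estimates tightly around zero would support "no detectable difference," whereas wide intervals would call for a repeat. If the attenuated strain gives a clearly larger gap, she should keep and report both.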